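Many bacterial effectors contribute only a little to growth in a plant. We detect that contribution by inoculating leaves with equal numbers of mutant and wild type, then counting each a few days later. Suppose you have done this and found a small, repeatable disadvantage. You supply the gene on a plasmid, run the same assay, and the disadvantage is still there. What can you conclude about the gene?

Very little, so far. You chose that sampling day because it reveals the defect, and nothing guarantees that it also reveals the repair. Complementation can take weeks where the defect takes days. We do not know why, although altered expression from the plasmid is a candidate.

Your first move should be to extend the experiment. Keep the native promoter, since strong constitutive expression can handicap even wild type. Plot wild-type growth, then sample on the rise, at the shoulder and far along the plateau, naming that final point as your endpoint in advance.

At every point, run replicated competitions for both the mutant and the complemented strain. Compute log[(test/wild type recovered) ÷ (test/wild type inoculated)], with confidence intervals. You are looking for the complemented value to climb significantly above the mutant's, towards zero, while the mutant stays negative.

Support for this comes from few genes in one host, so your own time course matters, and a fleeting defect must be tested before it fades. Still no rescue? Then compete wild type with and without the construct, in leaves and broth, to see whether it carries a cost.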